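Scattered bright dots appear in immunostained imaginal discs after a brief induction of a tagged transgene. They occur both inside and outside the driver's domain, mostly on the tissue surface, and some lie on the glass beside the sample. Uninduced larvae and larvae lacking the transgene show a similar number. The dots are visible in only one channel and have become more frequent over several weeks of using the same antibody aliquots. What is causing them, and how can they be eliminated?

The dots are almost certainly antibody aggregates, most likely from the fluorescent secondary used in that channel. Dots on bare glass and in larvae without the transgene cannot be the induced protein, and their increase over several weeks fits aliquots deteriorating through repeated thawing or long storage. Aggregated primary is the next candidate. Precipitate or microbial growth in the blocking solution is less likely, since it would tend to affect other channels too.

Take a fresh aliquot of secondary, spin it at top speed in a microcentrifuge (about 15,000 g) for 10 minutes at 4 °C, and pipette from the top without disturbing the bottom, even if no pellet is visible. Treat the primary the same way. Dilute both just before use in freshly made, 0.22 µm filtered block, with the secondary at around 1:500. Wash four times for 15 minutes in PBS with 0.1 to 0.3% Triton X-100, never let the tissue dry, and move the discs to a clean drop before mounting.

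To identify the source in the same run, stain discs lacking the transgene with the old secondary alone, a fresh secondary alone, and the old primary followed by fresh secondary. Dots with only the old secondary implicate that aliquot, while dots that require the old primary implicate the primary. If all three have dots, replace the buffers and mounting medium and try a different lot of secondary. For an even quicker check, put a drop of the diluted old secondary under a coverslip and look for bright particles.

To prevent a recurrence, store antibodies in small aliquots that are thawed only once, or at −20 °C in 50% glycerol if the supplier allows it, and keep conjugates in the dark. Avoid scoring puncta in the affected channel of the existing samples, because real signal after a brief induction can also be punctate. Genuine puncta should lie inside cells, stay within the driver's domain and be absent from the controls.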